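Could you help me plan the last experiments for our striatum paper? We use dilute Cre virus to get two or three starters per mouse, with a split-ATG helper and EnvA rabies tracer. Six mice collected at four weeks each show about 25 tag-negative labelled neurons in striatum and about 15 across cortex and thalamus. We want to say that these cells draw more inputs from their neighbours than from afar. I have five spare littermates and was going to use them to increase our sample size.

Spend those five mice on controls that omit the Cre virus. More experimental animals would only sharpen a biased ratio. Even your helper can express traces of TVA without Cre, so some striatal neurons take up tracer directly and pass for inputs. Your margin of roughly ten cells could be entirely theirs.

1. Keep the helper and tracer lots, doses, coordinates and sampling unchanged. Wait the whole four weeks, because labelling grows with time.
2. Count labelled striatal cells in each control, compare their spread with your existing brains, and verify that cortex and thalamus are blank.
3. Calculate (mean striatal count excluding starters − mean control count)/mean distant count. Resample mice within both groups for an approximate interval.
4. Repeat for each brain, subtracting the largest control count instead. Keep any brain that falls to zero or below, and call its local labelling indistinguishable from background.
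5. Publish the raw, control and corrected figures together.

Say that labelled neighbours predominate only if the ratio stays above 1 after the harsher subtraction. Five controls cannot set an absolute ceiling, so treat a narrow pass cautiously.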